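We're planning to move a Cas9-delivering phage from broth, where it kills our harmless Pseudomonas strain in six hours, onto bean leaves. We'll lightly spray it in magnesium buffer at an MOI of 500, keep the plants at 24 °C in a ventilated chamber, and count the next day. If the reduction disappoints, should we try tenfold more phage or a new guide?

Both options assume that the recipients can act on the DNA they receive. A genetic payload needs a functioning cell, and more copies or better instructions achieve little in one that has gone idle. A light spray in moving air is unlikely to last six hours, so you might discard a good guide because the leaf dried.

On intact mouse skin, Cas9 phage in liquid dries in about a quarter of an hour and can leave Staphylococcus aureus counts unchanged at your MOI. Expression probably needs water for much longer than adsorption does. Whether leaves behave similarly needs checking.

So try hydration first. Mix the same dose into hydrogel, about 10 µL of stock per 40 µL, after confirming that the gel harms neither phage, bacteria nor leaf. Spread it on marked patches and keep them moist for at least six hours. Include non-targeting phage in gel, since moisture alone can alter growth, and run both phages in buffer alongside. Change the dose or guide only if the moist patches also show little killing.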